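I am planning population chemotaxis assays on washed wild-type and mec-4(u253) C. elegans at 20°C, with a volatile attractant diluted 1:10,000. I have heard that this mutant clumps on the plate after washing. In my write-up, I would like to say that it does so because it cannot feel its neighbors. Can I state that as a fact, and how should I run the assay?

No, because the cause is unknown. Loss of touch is possible, but so are crowding and strain background. What you can state is that washing makes mec-4(u253) clump for about 15 minutes at 18–22°C.

You can plan around this without knowing the reason. Presenting odorant straight away starts the assay while the mutants are still bunched together. That could lower their score if the gradient fades in the meantime, or it could just make them arrive later. I would let both strains disperse first, a schedule that is workable but has not been shown to beat an immediate start.

1. Put the washed worms in the middle of an unseeded 9 cm plate with no odorant or azide on it, and remove the excess liquid.
2. Give both strains 15 minutes, then look to see that the clumps are gone. If some remain, try extending the wait for both.
3. Spot 1 µL of odorant diluted in ethanol on one side, and 1 µL of plain ethanol opposite.
4. Five minutes later, add 1 µL of 1 M sodium azide to each spot.
5. Leave every plate for an identical period longer than 2 hours. Count the paralyzed worms in one stereomicroscope field centered on each spot.
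6. Compute the index as (odor − control) / (odor + control).

Report the fraction trapped, since an index resting on a handful of worms is unreliable, and run solvent-only plates to expose any side bias.

You need an extra comparison only to claim that clumping biases scores or to reinterpret older data. For that, divide each strain's washed batch between immediate and delayed odorant, time azide and scoring identically from odor addition, and compare the strain difference, variability and fraction trapped.

For this paper, write that all strains were given 15 minutes to disperse because the mutant clumps after washing, and leave the cause open.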